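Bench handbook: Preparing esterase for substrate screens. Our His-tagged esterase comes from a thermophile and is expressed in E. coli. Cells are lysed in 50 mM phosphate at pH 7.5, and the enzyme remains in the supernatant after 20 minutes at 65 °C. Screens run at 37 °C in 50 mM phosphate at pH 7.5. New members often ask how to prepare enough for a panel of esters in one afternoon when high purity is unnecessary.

1. Heat the lysate at 65 °C for 20 minutes as usual, because this quickly removes most host proteins. Heat-enriched enzymes can precipitate when moved from neutral to acidic buffer, but our preparation and assay both use pH 7.5, so that concern does not call for affinity purification.
2. Centrifuge and keep the supernatant, since the denatured proteins collect in the pellet.
3. Incubate a small aliquot under screening conditions, and confirm solubility and turnover of a known ester, because batches vary.
4. Run the panel with that supernatant, which is pure enough for the purpose.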